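Have you ever wondered what a host brings to an experiment uninvited? The Bacillus strain WB800 harbours vector sequences that its usual genotype omits. Incoming plasmids can recombine with them, giving resistant colonies that look properly transformed but contain no free plasmid.

Likewise, a supposedly phosphate-free protein can come out of E. coli already phosphorylated, probably by the bacterium's enzymes, and be mistaken for the target of a kinase added later. Each time, the host's doing is read as the experimenter's.

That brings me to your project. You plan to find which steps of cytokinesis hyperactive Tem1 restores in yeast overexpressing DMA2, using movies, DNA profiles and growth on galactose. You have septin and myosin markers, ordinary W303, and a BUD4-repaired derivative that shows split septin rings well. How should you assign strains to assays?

It's tempting to pick whichever host suits each instrument, but its genes will help determine the outcome. BUD4 is your resident machinery, and rescue is the readout it alters. Hyperactive Tem1 restores septin clearance and proliferation with either allele, yet division by cytometry only with W303's truncation, for reasons still unknown. Repaired strains alone would understate rescue, and mixing backgrounds would overstate it for the filmed cells.

You have no neutral host to switch to, so use both. Make control, defect, suppressor and combined strains in each, and collect DNA profiles and spot assays for all eight. Film the repaired four and the truncated defect and combined strains, and judge clearance, constriction, division and growth separately within each background.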